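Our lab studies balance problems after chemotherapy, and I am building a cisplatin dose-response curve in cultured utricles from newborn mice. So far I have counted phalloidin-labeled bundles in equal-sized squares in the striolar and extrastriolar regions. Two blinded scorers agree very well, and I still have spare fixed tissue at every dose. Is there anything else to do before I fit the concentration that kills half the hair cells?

Yes, find out whether those bundles still have cells attached. In neonatal cochlear cultures, cisplatin leaves several percent of hair cells as bodiless bundles, whereas gentamicin does so rarely enough for bundle counting to serve. Such remnants would make cisplatin appear less potent, and both scorers would count them. I wouldn't assume the cochlear rate holds in utricles, so measure it.

Stain your spare tissue for myosin VIIa plus actin, image the whole epithelial thickness, and trace each bundle downward through single slices. Utricular cells are tightly packed, so a flattened stack can lend a remnant somebody else's body. Only bundles joined to their own bodies count as intact.

For each dose and region, let d be the number of bodiless bundles divided by all bundles. Then intact survival = bundle-based survival × (1 − treated d) / (1 − control d). For illustration, an apparent 50% becomes 45% if d is 0.10 with drug and zero without.

Fit the intact values, but also report bodies that lack bundles. If these are common, bundle loss could exaggerate killing instead.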